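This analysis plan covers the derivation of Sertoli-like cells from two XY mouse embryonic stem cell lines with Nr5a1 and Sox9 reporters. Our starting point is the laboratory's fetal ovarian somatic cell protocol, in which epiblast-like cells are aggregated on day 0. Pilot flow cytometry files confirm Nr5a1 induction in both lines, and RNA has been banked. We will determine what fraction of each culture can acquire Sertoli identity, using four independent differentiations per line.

Because the unmodified protocol yields ovarian-like cells even from XY lines, the test arm will receive the WNT inhibitor IWR1 at 20 μM from day 4. BMP4 will remain at 20 ng/mL and FGF9 at 2 ng/mL, with 10% KnockOut Serum Replacement. We will retain BMP4 despite its pro-ovarian role in embryos, since WNT inhibition alone suffices. The primary endpoint will be the Nr5a1-high, Sox9-high, PDGFRα-negative fraction on day 8, compared with paired cultures lacking IWR1. Higher Amh and lower Foxl2 in sorted Nr5a1-positive cells will be required to confirm identity.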